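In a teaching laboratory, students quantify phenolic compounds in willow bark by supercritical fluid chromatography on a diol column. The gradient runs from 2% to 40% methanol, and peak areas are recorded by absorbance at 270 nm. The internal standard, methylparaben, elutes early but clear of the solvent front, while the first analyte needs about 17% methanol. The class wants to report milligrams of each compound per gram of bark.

Question 1. When does an early standard suffer from a low starting modifier level?

It can suffer with electrospray detection, because CO2-rich mobile phase can make the spray pulse and scatter areas despite steady retention. One then starts a few points below what the first analyte needs.

Question 2. Does that apply to these bark extracts?

It does not. The areas come from absorbance, so no spray is involved.

Question 3. How should the class proceed?

They should keep the 2% start, check repeatability as usual, and calibrate analyte-to-standard area ratios against known concentrations.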